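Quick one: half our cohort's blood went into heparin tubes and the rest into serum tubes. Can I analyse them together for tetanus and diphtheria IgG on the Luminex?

Yes, pooling them should be fine. Heparin plasma and serum generally give closely comparable tetanus and diphtheria IgG results at the usual dilutions of 1:100 or more.

- Spin thawed samples at about 10,000 g for 5 minutes, because fibrin in plasma can clump beads.
- Mix both types across plates, using the same diluent and standards.
- If you can get paired serum and plasma from 10 to 20 donors, run them together and look for an average bias within about 10 to 15%.

Record tube type and check whether adjusting for it changes your conclusions. The paired comparison matters most if tube type tracks site, visit or study group, since adjustment can't then reliably separate a tube effect from a real difference.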